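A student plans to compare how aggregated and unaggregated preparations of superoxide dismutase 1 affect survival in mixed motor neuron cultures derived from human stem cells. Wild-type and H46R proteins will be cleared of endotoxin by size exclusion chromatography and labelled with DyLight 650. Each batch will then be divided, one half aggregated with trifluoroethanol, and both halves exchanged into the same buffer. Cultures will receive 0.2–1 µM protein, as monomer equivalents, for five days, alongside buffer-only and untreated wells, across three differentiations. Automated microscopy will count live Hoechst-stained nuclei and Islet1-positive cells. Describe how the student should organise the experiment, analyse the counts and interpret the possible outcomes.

I first ask what separates the two halves besides aggregation. Labelling precedes the split, so both carry the same dye and start with the same residual endotoxin. Dye toxicity would have to appear only after aggregation to explain a difference, which seems unlikely at these doses. Any aggregate might stress cells, but that limits claims of SOD1 specificity without invalidating this comparison.

Only one half meets trifluoroethanol, although thorough exchange and dilution should leave far too little to kill cells. Exchange could also lose more aggregate than soluble protein, so I would measure concentrations afterwards, using solubilised aliquots.

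Counting needs some care because dividing non-neuronal cells can mask neuronal loss in the total, or lower the motor neuron percentage without any death. Absolute counts avoid both problems.

I would proceed with both proteins, both states and every dose in each differentiation, keeping buffer volume constant. The student should count live Islet1-positive and Islet1-negative cells separately, normalise each to its buffer wells, and model aggregation, genotype and dose with differentiation as a block. Buffer versus untreated wells checks the vehicle. Greater dose-dependent loss with aggregates would indicate aggregation-dependent toxicity, and preferential Islet1-positive loss would suggest motor neuron vulnerability, with a death marker confirming that cells have not merely lost Islet1. Equal loss with both forms would point to the protein or something shared, while no loss would mean no detectable toxicity within five days. An unrelated labelled aggregate is needed only to claim that the effect is peculiar to SOD1.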